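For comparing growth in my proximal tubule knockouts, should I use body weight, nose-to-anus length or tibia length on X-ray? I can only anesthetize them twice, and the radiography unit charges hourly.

Use tibia length as your main measure of skeletal growth, with weekly body weights to show the time course. Weight alone can mislead in a tubule mutant because it also reflects hydration and fat.

1. Weigh the mice awake from weaning, at the same time of day, and compare with littermates of the same sex.

2. Take radiographs at about four and eight weeks, which spans rapid growth. Under isoflurane (about 3% for induction and 1.5 to 2% for maintenance), tape the same leg flat beside a metal scale, since tilt shortens the image. Batch the animals and measure the images later, blinded, to save paid time.

3. Record nose-to-anus length during those same anesthetics. It costs nothing and captures spinal growth, although it varies with how much you stretch the mouse. If your driver is γGT-Cre, it can recombine in spine while sparing long bone, so check for vertebral excision, curly tails and malformed vertebrae (include the spine in any X-rays) before attributing a short body to the kidney.

4. At necropsy, measure the dissected tibia with calipers for a precise final value, analyzing it separately from the X-ray lengths.

If you only need to know whether the knockouts end up smaller, skip radiography and use weights plus terminal tibia length. If you suspect phosphate wasting, the X-rays are worth paying for, because they can also reveal the widened growth plates and bowing of rickets.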